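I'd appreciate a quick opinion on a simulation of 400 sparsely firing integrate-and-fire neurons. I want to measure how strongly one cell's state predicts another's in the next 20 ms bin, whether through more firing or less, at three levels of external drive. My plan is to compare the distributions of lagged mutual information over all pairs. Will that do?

Yes. Unsigned scores cause trouble when the aim is to find excitatory synapses, because anticorrelated, mostly unconnected pairs take up the top ranks. You are measuring predictability through either more or less firing, so those pairs are part of your answer, and removing them would discard dependence you want to count.

Binarize the trains, tabulate each pair's present and next-bin states, and sum p(a,b)·log2[p(a,b)/(p(a)p(b))] over the four combinations. Use equal run lengths at each drive level, keep every pair and compare the distributions as planned.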